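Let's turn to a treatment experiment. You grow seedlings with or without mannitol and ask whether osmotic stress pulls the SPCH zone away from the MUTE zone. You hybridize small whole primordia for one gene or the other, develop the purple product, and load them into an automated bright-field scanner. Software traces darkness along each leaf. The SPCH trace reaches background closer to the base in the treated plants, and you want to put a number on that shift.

The scanner is measuring precipitate, and that should catch your attention. A crowd of expressing cells makes plenty, while a cell on its own may make none you can see. If stress merely thins out the SPCH cells higher up, your trace could report a shorter zone and less overlap with MUTE although expression reaches just as far.

What do you do? You map both treatment groups using tyramide amplification, and yes, you do that even with a single probe per leaf. Kill the endogenous peroxidase with peroxide, block, and label the DIG probe with a mouse antibody. Wash, add peroxidase-coupled anti-mouse, wash, and develop with fluorescent tyramide, keeping your sense controls dark. Give the leaves two days in ClearSee plus 1% Calcofluor White. Then section them optically on a confocal, end to end, and compare the relative positions of the speckled epidermal cells.

We have only limited, qualitative evidence for such missed cells, so your shift may be real. The cell map is how you find out.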